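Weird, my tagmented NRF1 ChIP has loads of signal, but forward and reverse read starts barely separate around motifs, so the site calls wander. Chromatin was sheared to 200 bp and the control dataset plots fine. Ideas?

The likeliest cause is the tagmentation itself, assuming it was done on the beads. With ligation libraries, fragments span the bound site, putting forward starts on the left and reverse starts on the right. Tn5 cuts within the captured chromatin and probably holds the pieces together through washes, so pieces lying wholly to one side get sequenced too and both strands appear on both flanks. Shearing to 200 bp doesn't prevent that, and the +4/−5 shift can't undo it. Check whether your control was ligation-based, since that would explain why it plots normally.

If you have paired reads, split fragments by whether they span an isolated motif. Many one-sided fragments support this explanation. Check insert sizes too, since Tn5 can favour the longer molecules in your chromatin and spread the signal further. If inserts are mostly very short, trim adapters and use less enzyme or time, but don't expect that to separate the strands. Also confirm that the plot uses true 5′ ends and swaps read strands when flipping motifs.

For the existing data, drop strand-based calling. Use MACS2 with -f BAMPE and --call-summits, or --nomodel --shift -50 --extsize 100 for single-end reads, then take the best NRF1 motif within about 50 bp. Adjust that window using summit distances to isolated motifs and replicate agreement. Pooled insertions may show a footprint, but correct for Tn5 sequence bias, especially at these GC-rich promoters.

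If you need positions independent of motifs, elute and purify the next IP and ligate adapters to the sonicated ends. For closely spaced sites, use ligation-based ChIP-exo or ChIP-nexus.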